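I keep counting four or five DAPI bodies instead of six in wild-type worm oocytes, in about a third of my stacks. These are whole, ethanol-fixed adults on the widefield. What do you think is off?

Most likely you have six bivalents and are failing to resolve two that touch or lie above one another. Widefield resolution is poor in z, especially through a whole adult, and ethanol shrinkage crowds the chromosomes further. An occasional five is normal, but a third of stacks suggests the preparation or imaging needs adjusting.

Start by reopening the low-count stacks and stepping through the planes, since projections merge neighbors. A body that is unusually large, lobed or about twice as bright in total is probably two. Check also that the stack extends past both ends of the nucleus. For new images, use a 60x or 100x oil objective with 0.2 µm steps, choose the gonad arm nearest the coverslip, and deconvolve if you can.

The next possibility is oocyte stage. Bivalents are less compact in early diakinesis, and they cluster once the nuclear envelope breaks down just before ovulation. Use adults about 24 hours past L4 and score the one or two oocytes nearest the spermatheca, skipping any whose chromosomes have already gathered. If your low counts fall mostly at one position, staging is probably contributing.

If the counts stay low, dissect the gonads. Cut 20 to 30 adults in egg buffer with levamisole, fix in 1% formaldehyde for five minutes, freeze-crack on a coated slide, and put them in cold methanol for a minute. Wash in PBS with 0.1% Tween and stain with about 1 µg/mL DAPI for ten minutes. The thinner, slightly flattened tissue should give six in nearly every nucleus. Record ambiguous nuclei as unresolved, using the same rule for every genotype.

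I would only suspect the strain if clean preparations still show five well-separated bodies, consistently within the same animals. That could mean a chromosome fusion or a stock mix-up, and thawing fresh N2 is the quickest remedy.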